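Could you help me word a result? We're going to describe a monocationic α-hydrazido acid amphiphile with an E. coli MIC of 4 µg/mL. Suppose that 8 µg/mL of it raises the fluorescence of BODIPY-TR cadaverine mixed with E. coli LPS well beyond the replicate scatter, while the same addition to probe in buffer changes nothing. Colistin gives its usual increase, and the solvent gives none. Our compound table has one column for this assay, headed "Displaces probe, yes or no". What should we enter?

Enter "yes". With amphiphiles of this class, the signal falls again at doses above about the MIC, which matters when you rank compounds or estimate how strongly they bind. Your table asks only whether displacement occurs. A fall could shrink the increase, but you already have a clear one, and it is absent without LPS. The usual reading therefore holds, and you need no further measurements. State the dose and controls in a footnote, and report that the compound displaces BODIPY-TR cadaverine from E. coli LPS at 8 µg/mL.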